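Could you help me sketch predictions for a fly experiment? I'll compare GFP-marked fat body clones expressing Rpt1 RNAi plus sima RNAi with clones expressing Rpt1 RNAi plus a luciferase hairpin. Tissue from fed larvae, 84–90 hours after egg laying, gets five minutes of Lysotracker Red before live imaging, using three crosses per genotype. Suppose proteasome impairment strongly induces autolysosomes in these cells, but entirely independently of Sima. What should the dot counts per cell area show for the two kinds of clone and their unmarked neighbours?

Lysotracker Red accumulates in acidic compartments, and in larval fat body its bright dots mainly represent autolysosomes. Fed larvae at 84–90 hours have not yet begun the developmental autophagy of the wandering stage, so normal cells show few dots. The hairpins act only in GFP-marked cells, leaving the neighbours as an internal baseline with identical feeding and staining.

Adding a second hairpin could weaken Rpt1 knockdown by sharing out Gal4, which would mimic a rescue. Your luciferase hairpin gives both genotypes the same number of UAS constructs, however, so any such effect applies to both.

If induction is entirely independent of Sima, both kinds of clone should show many dots per cell area, well above their neighbours and similar to each other. Unmarked cells should be equally low in both genotypes. Proteasome impairment may make the clone cells smaller, but that too is shared. Your sketch should have two high bars of about equal height, each beside a bar near zero, with that pattern repeated across the three crosses.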